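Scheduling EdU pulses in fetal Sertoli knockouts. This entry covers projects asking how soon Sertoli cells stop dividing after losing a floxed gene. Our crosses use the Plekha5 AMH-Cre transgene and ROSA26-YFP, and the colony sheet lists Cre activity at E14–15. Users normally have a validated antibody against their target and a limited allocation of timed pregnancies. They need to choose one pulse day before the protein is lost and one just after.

Choose pulse days from a staining series in your own cross. The date on the sheet shows only that recombination has occurred by then.

1. **Stain E12.5 first for YFP and the target.** Essentially all Sertoli cells can already be labeled, so this stage cannot be assumed to precede deletion.
2. **If labeling is complete, collect E11.5.** Onset can only be documented by finding an earlier negative stage. Sex these embryos by PCR, because they have no cords yet.
3. **Add E13.5, then E14.5 if protein remains.** Loss can follow labeling by about a day, but the lag depends on the allele and protein stability.
4. **Include Cre-positive reporter embryos with wild-type target alleles.** They show labeling free of knockout effects.
5. **Identify Sertoli cells with GATA4 or WT1 and cord position.** AMH and SOX9 may fade after deletion, while GATA4 and WT1 alone also mark other somatic cells. Omit the PAX8-positive rete testis, where the driver is inactive.
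6. **Score two fractions per embryo.** Use YFP-positive Sertoli cells over all Sertoli cells, and protein-negative YFP-positive cells over all YFP-positive cells. These separate recombination from protein loss. Neighboring cells expressing the target confirm that staining worked.
7. **Test excision by PCR on sorted fetal YFP-positive cells.** The reporter is a separate locus, and lingering protein does not prove failure. Newborn tissue can mislead if deleted cells have died.
8. **Record each transition as an interval.** If your youngest stage is fully labeled, write "recombined by" that stage.
9. **Pulse on either side of protein loss, with stage-matched controls.** Pulses at E13.5 and E15.5, chosen from the sheet, could both fall after it.

The early timing comes from limited work on one target and colony, E11.5 is unproven as a negative, and other labs report mixed results. Repeat this check for each new background, reporter or driver line.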